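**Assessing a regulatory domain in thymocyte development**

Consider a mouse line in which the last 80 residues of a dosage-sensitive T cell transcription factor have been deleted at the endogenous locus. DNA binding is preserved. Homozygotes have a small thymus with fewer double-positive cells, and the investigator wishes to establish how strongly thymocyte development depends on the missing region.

Such deletions can double or triple protein abundance, possibly by weakening self-repression. Homozygotes may therefore understate the defect, however small the thymus. Breed deletion-over-null mice from the outset (Δ/+ × +/−), alongside homozygotes. Stain stage-matched thymocytes for a retained epitope, and calculate (mutant − null)/(wild type − null) from geometric mean fluorescence. Use the mutant scoring nearest one for the principal comparison with wild type, keeping +/− as a dosage control. Expect to choose Δ/− when homozygotes score about two or higher. The effect's generality is uncertain, so measure each allele.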